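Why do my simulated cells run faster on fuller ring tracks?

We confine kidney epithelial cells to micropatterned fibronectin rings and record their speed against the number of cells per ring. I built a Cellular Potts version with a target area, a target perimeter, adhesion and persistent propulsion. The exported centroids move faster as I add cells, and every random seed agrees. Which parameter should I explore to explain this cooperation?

First find out what happens when two of your cells meet head on. Area and perimeter terms do not require a cell to remain one object, so it may split, slip through its opponent and reassemble. Its centroid then records brisk travel where there should have been a traffic jam, whichever seed you use.

Replay the fullest rings with a different colour per cell. Count each cell's connected pieces, accounting for wraparound if the track is periodic, and plot the share of split cells against occupancy. Then rerun all occupancies with a connectivity constraint as the only change. This matters most, because the upward trend can become a downward one.

The constraint forbids some moves, so check that a lone cell still circles realistically, and retune if necessary. Try several plausible propulsion and contact settings, since the vulnerable range is not established.

If splitting and acceleration vanish together, the cooperation was an artefact. Be especially wary if directional persistence never rose. If whole cells still accelerate, real alignment is possible, and you can switch off terms individually to find the cause.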